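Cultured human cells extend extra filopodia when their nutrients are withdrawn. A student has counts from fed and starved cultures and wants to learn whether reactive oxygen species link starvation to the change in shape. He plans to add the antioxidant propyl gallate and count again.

**Why might his counts rise?**

Propyl gallate probably mimics superoxide dismutase, turning extracellular superoxide into more of the signal, H₂O₂. Failure to inhibit therefore cannot exclude ROS.

**What should he do instead?**

He should starve cells with and without catalase, give fed cells H₂O₂, and check whether catalase cancels any propyl gallate increase. For U2OS, use 60 µg/mL catalase and 0.2 mM H₂O₂ for two hours. Other lines need titration.

**Which outcome implicates extracellular H₂O₂?**

Catalase, which stays outside cells, suppresses both induction and enhancement, while peroxide alone imitates starvation.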